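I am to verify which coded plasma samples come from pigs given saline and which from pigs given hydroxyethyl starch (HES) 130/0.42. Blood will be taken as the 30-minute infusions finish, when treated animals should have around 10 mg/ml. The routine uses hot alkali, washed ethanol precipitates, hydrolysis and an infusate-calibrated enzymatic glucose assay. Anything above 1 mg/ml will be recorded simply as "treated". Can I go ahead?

Blood sugar is the obvious worry, but digestion and washing remove it before hydrolysis.

More interesting is that I will call something absent using a detector tuned to one version of it, when other versions can slip below a cutoff. Database screens can miss the Yersinia enterocolitica gene ail altogether, probably because their reference copy is too dissimilar.

My enzyme ignores substituted glucose, whose share rises in circulation, probably through preferential clearance of lightly substituted starch. Most of that rise will precede my sample. A total-glucose assay would read about 15–30% higher, both then and four hours later.

To change a call, however, the bias would have to hide nine-tenths of the starch. It hides up to about a quarter, so 10 mg/ml will still read around 7.5 or more. I will run the routine unchanged and report the groups.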